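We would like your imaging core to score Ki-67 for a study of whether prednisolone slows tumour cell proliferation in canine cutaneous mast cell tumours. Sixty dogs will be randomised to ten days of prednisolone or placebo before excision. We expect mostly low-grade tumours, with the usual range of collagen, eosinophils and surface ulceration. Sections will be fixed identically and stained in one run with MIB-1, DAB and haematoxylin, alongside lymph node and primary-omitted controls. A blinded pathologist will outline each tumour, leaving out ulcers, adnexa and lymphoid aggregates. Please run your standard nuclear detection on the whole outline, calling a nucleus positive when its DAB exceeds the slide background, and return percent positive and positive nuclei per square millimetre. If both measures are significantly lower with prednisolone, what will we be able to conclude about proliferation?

My standard detection will count every nucleus inside the outline, and in a mast cell tumour many belong to eosinophils, fibroblasts and vessels. The pathologist can exclude ulcers and lymphoid aggregates, but not cells scattered among the mast cells. Randomisation, blinding and a single staining run deal well with baseline differences and batch effects. They cannot help if prednisolone changes which cells are present, and I expect it to reduce eosinophils.

If eosinophils were simply negative nuclei, losing them would raise the percentage positive, so that would not explain a fall. Likewise, loss of oedema would pack cells together and tend to raise positives per square millimetre. At first sight, then, a fall in both measures looks convincing.

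However, DAB reports peroxidase activity from any source, and eosinophil granules contain a peroxidase that can survive fixation and incomplete blocking. Brown granules lying against or over a nucleus could easily pass a threshold set just above slide background. In low-grade tumours, where true positives are sparse, even a small fraction of miscalled eosinophils could be a large share of the count. Removing them with prednisolone would lower both measures with no change in mast cell cycling. Fewer proliferating stromal or inflammatory cells would do the same, even with perfect blocking. The two measures share a numerator, so their agreement does not protect against either problem.

The lymph node shows that the stain works. The primary-omitted control could rule out the peroxidase problem, but only if it contains eosinophil-rich tumour, and it would say nothing about truly Ki-67-positive bystanders. I cannot tell how large these contributions will be, but I am confident the requested output cannot separate them from the effect you want.

As specified, you could conclude that prednisolone reduces DAB-positive nuclei within the tumour outline. To conclude that it lowers the fraction of tumour cells in cycle, I would score Ki-67 within identified mast cells, using a KIT co-stain in a contrasting colour, and make positive mast cells over all mast cells the primary measure. I would first run the scoring on primary-omitted sections of eosinophil-rich tumours to confirm that it returns essentially no positives.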